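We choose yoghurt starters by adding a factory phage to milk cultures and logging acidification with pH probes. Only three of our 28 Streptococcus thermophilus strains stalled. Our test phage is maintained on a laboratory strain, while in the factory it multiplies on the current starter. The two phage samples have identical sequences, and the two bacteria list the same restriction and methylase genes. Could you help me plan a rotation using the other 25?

First challenge those 25 with phage grown on the current starter, since that is what they will meet. It could stall several times as many strains. Phages can carry host-dependent DNA methylation that ordinary sequencing misses, and shared genes need not be equally active. Prepare stocks on both hosts, equalise their titres, and run triplicate pH curves beside phage-free controls. The size of any shift in milk is uncertain until you measure it. Shortlist strains that acidify normally with both stocks, and retest whenever the phage establishes itself on another starter.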